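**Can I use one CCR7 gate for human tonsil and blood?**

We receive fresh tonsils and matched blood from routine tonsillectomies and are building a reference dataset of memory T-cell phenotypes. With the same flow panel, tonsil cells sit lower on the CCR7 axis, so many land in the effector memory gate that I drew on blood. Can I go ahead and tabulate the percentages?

**Best answer:** First find out whether your antibody sees CCR7 when chemokine is attached. Tonsils produce CCL19, which can conceal receptor that is still on the surface and could push cells across your gate. This concern comes from the anti-mouse clone 4B12, and even there the evidence is thin and conflicting, so your human clone needs its own check.

Incubate blood cells with and without CCL19 on ice, then stain cold. If ligand makes no difference to binding, you can skip stripping.

If loaded cells dim, treat them with ice-cold 0.2 M acetic acid containing 0.5 M NaCl for times between 15 and 60 seconds. Adopt the minimum that rescues the signal while leaving viability, lineage staining and CCR7 on unloaded cells intact.

Next, run acid-treated and mock-treated portions of every tonsil and blood sample. Neutralize straight away with plenty of cold buffered medium, wash twice, and stain together with viability dye and separate fluorescence-minus-one controls.

Tonsil cells that climb to the washed blood level were probably masked. Those that stay dim may have internalized CCR7 or make less, which permeabilized staining and mRNA can help distinguish.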